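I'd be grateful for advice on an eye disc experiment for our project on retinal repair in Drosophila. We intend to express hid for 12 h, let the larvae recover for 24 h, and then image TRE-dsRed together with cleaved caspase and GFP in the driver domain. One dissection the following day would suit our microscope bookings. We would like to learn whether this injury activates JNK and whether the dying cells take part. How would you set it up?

Collect discs at 0, 6, 12 and 24 h of recovery. After a 12 h hid pulse in the eye disc, TRE-dsRed peaks at around 6 h and has nearly disappeared by 24 h, although many cells are still caspase-positive. Your single dissection would show plenty of death with little reporter, and you would miss the response.

At each time, include identically treated discs without hid and keep the imaging settings fixed. Use GFP to find the domain, then score the reporter separately in cells with and without cleaved caspase.

Before saying that dying cells take no part, also try a shorter pulse with recovery. In wing discs given 6 h to recover, puc-lacZ labels dying cells after a 6 h pulse but mainly survivors after a 16 h pulse. Whether pulse length does this in the eye isn't established, so you need your own comparison. If it changes which cells are labeled, follow both pulses over time and report them separately. If it doesn't, keep your 12 h pulse with the four collections and limit your conclusion to those times.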